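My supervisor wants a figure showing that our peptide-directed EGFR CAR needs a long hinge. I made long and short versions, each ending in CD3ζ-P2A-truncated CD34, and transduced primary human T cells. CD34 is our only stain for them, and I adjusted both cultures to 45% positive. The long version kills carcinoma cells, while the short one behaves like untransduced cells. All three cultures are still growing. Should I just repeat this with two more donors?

Hold off on new donors until you know that the short CAR is present. A shared transcript can yield abundant CD34 with hardly any receptor accumulating. Such a failure could repeat in every donor and look exactly like a need for a longer hinge. Its frequency and mechanism are unknown, so check your own cells.

Prepare lysates from roughly five million washed cells per culture, and record the current CD34 percentages. Run a reducing western with equal protein per lane, using an antibody against cytoplasmic CD3ζ at about 0.2 µg/mL. Every lane should show native CD3ζ around 16 kDa. A heavier band confined to transduced cells is the CAR. Divide its unsaturated signal by the loading control and the CD34-positive fraction.

If the short CAR is barely detectable despite a good native band, you have an expression failure and cannot make the claim. Sequence the vector and remove the marker cassette. If that restores expression and killing, compare both hinges without it.

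If expression is similar, proceed with more donors and CD34 matching. A hinge effect is then more credible, although the blot cannot show that both receptors reach the surface.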